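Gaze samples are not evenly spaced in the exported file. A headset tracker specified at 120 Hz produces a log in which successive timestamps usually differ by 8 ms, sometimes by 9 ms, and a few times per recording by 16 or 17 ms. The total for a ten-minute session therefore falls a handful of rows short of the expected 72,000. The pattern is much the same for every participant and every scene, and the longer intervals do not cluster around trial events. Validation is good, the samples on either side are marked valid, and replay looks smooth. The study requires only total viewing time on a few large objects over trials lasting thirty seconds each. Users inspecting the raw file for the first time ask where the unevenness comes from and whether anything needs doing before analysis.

Nothing is wrong, and the data can be analysed as they are. At 120 Hz a sample arrives every 8.33 ms, so timestamps stored in whole milliseconds give intervals of mostly 8 ms and sometimes 9 ms. An interval of 16 or 17 ms is a single missed sample, usually because the computer was briefly busy, which also explains the missing rows. Each costs about 8 ms, or less than 0.03% of a thirty-second trial, and the losses are unrelated to scenes or events, so they will not bias comparisons.

To get total viewing time, add up the intervals to the next timestamp for all valid samples on each object. Counting those samples and dividing by 120 gives practically the same answer in seconds. There is no need to resample or interpolate.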